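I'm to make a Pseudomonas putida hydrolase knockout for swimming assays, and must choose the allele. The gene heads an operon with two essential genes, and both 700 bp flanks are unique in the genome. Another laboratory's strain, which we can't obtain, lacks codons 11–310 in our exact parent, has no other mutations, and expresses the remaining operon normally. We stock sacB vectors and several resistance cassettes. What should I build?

Integration at the wrong locus is the obvious worry, but unique flanks answer that.

Could I be taking away more than an enzyme? A coding region can also support expression farther along, so its removal may kill cells for an unrelated reason. That's the likely, unproven explanation at P. aeruginosa lbcA, where in-frame deletion fails and a gentamicin cassette works only facing with the operon.

It would require downstream expression to fall, though. The other strain lacks 300 whole codons, is alive, and expresses those genes normally in our background. I'll therefore copy its junction as an ordinary unmarked deletion, integrate the plasmid, counterselect on sucrose, and confirm the allele by PCR and sequencing.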